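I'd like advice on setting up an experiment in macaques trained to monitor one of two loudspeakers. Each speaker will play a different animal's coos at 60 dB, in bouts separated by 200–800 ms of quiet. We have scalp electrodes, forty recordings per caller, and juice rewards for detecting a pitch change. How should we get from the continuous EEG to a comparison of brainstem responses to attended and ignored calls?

Start with the way your sounds stop and restart. Such boundaries can drive large, slow responses from sources other than the one you want. When you deconvolve a continuous recording, that activity can spread to early and even negative lags. If it varies with the task, your conditions end up on different baselines.

This happens with human speech, where pauses of just 500 ms evoke cortical offset and onset responses that depend on attention. Your intervals between bouts may act similarly, and you could credit the brainstem with a change made in cortex. For macaque calls this is a suspicion, and the human cutoff may not apply.

Use every recording once as the target and once as the distractor, in counterbalanced order. Balancing callers isn't enough, because different recordings of one voice can evoke different responses.

Next, average the unmasked EEG at 1–20 Hz around the gaps, sorted by duration and attention. Look shortly after the calls stop and after they resume. Wherever either caller has a gap long enough to evoke a response, zero the EEG without removing samples, and note the fraction zeroed, since heavy masking can shrink responses. Deconvolve this same masked signal against each caller's regressor. Compare the early peaks only if the two traces agree well before zero lag.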